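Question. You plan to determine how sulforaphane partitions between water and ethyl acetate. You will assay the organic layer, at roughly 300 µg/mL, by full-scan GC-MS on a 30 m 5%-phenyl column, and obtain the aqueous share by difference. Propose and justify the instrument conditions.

Model answer. The assay exposes a labile compound to conditions that can transform it, and whatever is converted during detection goes uncounted in its original form. Similarly, protein pairs joined by fragile sulfur bridges can appear as single subunits, probably because the labelling used to examine them splits them.

Here heat converts sulforaphane to 3-butenyl isothiocyanate. Any loss that calibration fails to match would be wrongly assigned to the water.

Minutes in a hot column matter more than moments elsewhere, so I would hold the oven at 150 °C until sulforaphane elutes, allowing 14 minutes, and only then heat to 280 °C. A 225 °C inlet at 20:1 split loses under 1%, and the transfer line can stay at 290 °C. I would inspect a pure standard's whole m/z 113 trace, because column decomposition appears as a broad hump just before sulforaphane, away from the product's normal peak.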